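A day after a mouse's spinal cord is bruised, grey matter neurons near the lesion can stain with CC1, an antibody used to identify the cells that insulate nerve fibres. Nobody knows why. I note that uninjured controls give no warning, and that neuronal proteins can get credited to the wrong cells.

My other reading concerns Lrig1-CreER, a genetic tag for upper-layer fibroblasts in embryonic mouse skin. Efficient induction tags deeper ones too, possibly through weak expression or later mixing, and this can pass for migration. Each label is exclusive only under certain conditions.

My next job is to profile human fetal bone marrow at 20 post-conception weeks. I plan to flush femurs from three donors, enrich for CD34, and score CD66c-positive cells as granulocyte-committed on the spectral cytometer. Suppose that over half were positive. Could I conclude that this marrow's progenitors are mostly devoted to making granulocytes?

I would be borrowing a definition from after birth, and a change of circumstances can bring other cells under the same label. CD66c is my CC1, and fetal age corresponds to the injury or the stronger induction. My neurons and deep fibroblasts would be uncommitted progenitors, so I would overstate commitment. Unlike induction, though, native expression isn't something I can turn down. I need independent identification.

There is also a closer warning. In second-trimester fetal liver, CD66c and CD33 both extend broadly across CD34+ cells, well beyond a small committed tail. For fetal marrow that is only a suspicion, so I must measure it.

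I'll give each its own channel, add CD38, CD45RA, CD90 and CD49f, and set thresholds with fluorescence-minus-one controls on fetal cells. For each donor, I'll calculate how many phenotypic stem cells are positive. Neither antibody goes into a depletion mix unless that fraction is negligible, and I'll write "committed" only after sorting and functional tests.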